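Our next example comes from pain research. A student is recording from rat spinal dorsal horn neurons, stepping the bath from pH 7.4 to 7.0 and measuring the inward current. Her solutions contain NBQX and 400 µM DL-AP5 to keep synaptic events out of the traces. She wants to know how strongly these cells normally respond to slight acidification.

Her bath may inflate the answer. Like glutamate, aspartate, NMDA and AMPA, L-AP5 potentiates the acid sensor ASIC1a near pH 7.0. She should switch to 50 µM D-AP5, set pH within 0.02 units after adding drugs, and confirm the current with ASIC blockade. The evidence is slim and comes from other cells, so she should compare isomers using steps over a minute apart. Should she later study oxygen-glucose deprivation, she will need ASIC-inhibited groups too, because even blockers without this action can elevate glutamate and worsen ASIC-dependent death.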